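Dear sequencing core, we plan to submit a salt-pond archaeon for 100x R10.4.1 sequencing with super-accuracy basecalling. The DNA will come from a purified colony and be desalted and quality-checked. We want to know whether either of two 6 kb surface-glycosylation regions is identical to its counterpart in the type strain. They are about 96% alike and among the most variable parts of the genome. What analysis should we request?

Thank you for the details. Salt carry-over is what most people ask about with halophiles, and your cleanup covers that.

Our recommendation is shaped by your wish to prove sameness in regions that are both duplicated and fast-changing. Software that gives each observation to its most similar candidate can choose wrongly when the candidates are close and neither is a good fit. The pooled observations then disagree, and a program that reports only clear differences says nothing.

For you, that would mean reads crossing between the two regions, real SNPs vanishing into mixed pileups, and a false match to the type strain. Clair3 and most other callers can fail this way on bacterial data. We suspect the same risk in an archaeon, but would need your reads to tell.

Please request copy-specific reconstruction, because a blank variant report with normal depth would leave your question open. We will first compare allele fractions in both regions with those in single-copy DNA, watching for extra alleles that match the other region. We will also run Medaka with the matching model, although the grounds for preferring it are narrow. Next we will count the reads reaching well into unique flanks, ideally on both sides, and build a consensus for each region. Mixtures caused by mismapping should disappear, and any that remain will need investigating, starting with extra copies. We will report a region as identical only if its own consensus matches, and as unresolved if too few reads anchor it.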